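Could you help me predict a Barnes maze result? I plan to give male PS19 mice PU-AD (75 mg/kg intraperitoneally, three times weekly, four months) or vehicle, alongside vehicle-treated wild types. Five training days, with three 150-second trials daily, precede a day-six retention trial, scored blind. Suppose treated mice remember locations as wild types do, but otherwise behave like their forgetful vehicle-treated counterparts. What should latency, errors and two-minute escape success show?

I'll follow a remembered location through to the score. The mouse must recall the hole, travel there and go in, and time can be lost at each step.

During travel, a drug that changed speed could shorten latency without improving memory. To mimic a halving of latency, it would have to roughly double speed, and even that wouldn't by itself reduce wrong-hole visits. Here the treated mice move like vehicle-treated PS19 mice, so that explanation drops out.

At the last two steps, any PS19 weakness or tendency to explore before entering would survive treatment. That could leave a gap from wild types, but both PS19 groups share it, and it would erase the benefit only if mice could barely move or seldom entered. Nothing here suggests that. Time to first reach the target would separate recall from entry.

I therefore expect treated mice to show shorter latencies, fewer errors and more escapes within two minutes than vehicle-treated PS19 mice, approaching wild-type values. The groups should start fairly close, separate over training and remain apart on day six. Errors before first reaching the target should match wild types most closely, while escape success may level off near 100%.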